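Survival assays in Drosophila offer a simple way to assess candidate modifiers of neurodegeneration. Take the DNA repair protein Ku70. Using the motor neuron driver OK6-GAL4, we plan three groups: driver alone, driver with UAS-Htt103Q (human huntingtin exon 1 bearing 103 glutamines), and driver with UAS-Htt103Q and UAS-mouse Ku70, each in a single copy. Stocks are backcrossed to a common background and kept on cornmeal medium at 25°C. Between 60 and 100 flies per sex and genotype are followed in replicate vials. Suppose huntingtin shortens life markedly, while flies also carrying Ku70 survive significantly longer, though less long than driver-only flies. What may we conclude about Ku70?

I'll start with GAL4, which is made in the motor neurons and binds the UAS sites upstream of huntingtin. In the rescue flies, some goes to the Ku70 construct instead. Could that lower huntingtin enough to extend life? GAL4 would have to be scarce enough for a handful of extra binding sites to divert a substantial share. An established driver generally supplies far more than that, and two single-copy responders are routinely expressed together well. Driver and huntingtin dosage are unchanged, so I consider titration an unlikely explanation for a clear rescue. A neutral UAS-GFP partner would check it directly.

Next, huntingtin RNA becomes protein, which stays soluble, aggregates, binds other proteins or is cleared. Ku70 could act at several of these steps, or downstream on DNA damage. Any of those would be real modification, but survival cannot tell me which occurred.

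Finally, neuronal injury becomes a death count. Could Ku70 flies simply live longer anyway? Backcrossing removes most background differences, and a general longevity effect from such restricted expression seems unlikely to offset marked toxicity. A driver-plus-Ku70 group would be needed only to claim that the benefit is specific to huntingtin.

I would conclude that mouse Ku70, expressed with OK6-GAL4, partially suppresses the lifespan shortening caused by Htt103Q. That supports it as a protective modifier in this model, without yet showing that it works through DNA repair or prevents neuron loss.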